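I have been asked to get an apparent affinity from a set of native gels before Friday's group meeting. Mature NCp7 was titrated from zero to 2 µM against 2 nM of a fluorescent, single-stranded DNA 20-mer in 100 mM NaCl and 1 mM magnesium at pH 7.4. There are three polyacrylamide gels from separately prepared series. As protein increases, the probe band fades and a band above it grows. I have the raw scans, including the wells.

My first thought is to count the upper band as bound and the lower one as free. Is there any reason not to with this protein?

There would be if the DNA were a circle thousands of nucleotides long. Such a strand is a loose coil, and when it is dilute and magnesium is present, near-saturating NCp7 draws its distant segments together. The particle shrinks enough to outrun free DNA, so counting only retarded material misses binding.

But this probe has 20 nucleotides. It has room for only a few proteins and no large coil to collapse. Binding adds mass and cancels charge, which should slow it down, just as the scans show. The ordinary analysis applies, and I will do it as follows.

1. I will check that the scans have no saturated pixels, and use each protein-free lane to locate the unbound probe.
2. I will box the free band and the shifted region in every lane and subtract local background.
3. I will calculate the fraction bound as shifted signal divided by the sum of shifted and free signal, checking that lane totals stay roughly constant.
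4. I will fit each series to f = fmax × P/(K + P), where P is protein concentration and K is the apparent dissociation constant. Total protein can stand in for free protein if K is well above the 2 nM probe concentration. Otherwise I will use the quadratic binding equation to allow for depletion.
5. I will inspect the residuals and make sure the curve reaches a plateau. If a single-site curve fits poorly, I will report the half-saturation concentration instead.
6. I will give the mean and spread of the three fits, together with the buffer and gel conditions.

On Friday's slide, the upper band will be labelled as complex and the lower band as free probe.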